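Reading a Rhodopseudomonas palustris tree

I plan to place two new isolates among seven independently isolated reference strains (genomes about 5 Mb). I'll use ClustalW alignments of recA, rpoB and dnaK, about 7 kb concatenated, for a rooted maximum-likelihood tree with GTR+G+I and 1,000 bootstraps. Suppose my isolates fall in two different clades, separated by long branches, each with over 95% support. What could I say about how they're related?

The 7 kb alignment covers only about 0.14% of a 5 Mb genome, and bootstrap support measures how consistently those sites favour a grouping, so it cannot guarantee that every other gene has the same history. Recombination or sparse signal can make a three-gene tree misleading, particularly for near-identical strains or the order of short internal branches.

Your result is a much coarser distinction. Long branches in conserved genes represent many substitutions, and recA, rpoB and dnaK are separate core loci that generally track overall ancestry well at this depth. For the isolates to be close relatives across the rest of their genomes, one would need to have replaced a substantial part of these particular markers with sequence from a distant lineage. That is possible in principle, but nothing here suggests it. Adding genes might rearrange neighbours within a clade, but it is unlikely to bring two well-separated isolates together.

You can therefore say that the isolates belong to distinct, well-supported lineages, and that each is more closely related to the reference strains in its own clade than to the other isolate. They are not clonal variants of one strain. Describe this as a phylogeny of concatenated recA, rpoB and dnaK, name each isolate's nearest references, and give the bootstrap values and pairwise sequence identities to show the size of the separation.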